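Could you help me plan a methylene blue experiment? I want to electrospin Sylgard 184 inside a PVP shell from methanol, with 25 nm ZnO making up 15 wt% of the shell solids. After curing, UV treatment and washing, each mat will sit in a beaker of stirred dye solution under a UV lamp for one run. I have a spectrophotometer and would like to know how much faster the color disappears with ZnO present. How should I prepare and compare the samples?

The natural first choice is to mix the ZnO straight into the shell solution, and that suits your experiment. It causes trouble when a mat has to pass air: shells holding 5–16 wt% ZnO around this silicone leave an almost airtight film after curing, UV and washing. Breathable membranes therefore need their particles attached after the wash. Your stirrer carries dye to the outside of the mat, so nothing has to flow through it.

1. Spin your ZnO formulation as planned, along with several mats without ZnO.
2. Collect at 100 °C and keep the mats at that temperature for a further 24 hours. Give both sets your UV treatment, then rinse each mat three times with 5 mL of ethanol.
3. Cut pieces of equal area and place them in equal volumes of the same dye solution. Include beakers containing dye alone, to show how much fading the lamp causes.
4. Stir in the dark until the absorbance settles. This keeps dye uptake by the mat from being counted as breakdown.
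5. Turn on the lamp, keeping its distance and the stirring speed the same for every beaker. Leave one set of ZnO mats in the dark.
6. Read absorbance near 664 nm at regular intervals, staying within the instrument's linear range. Plot ln(A₀/A) against time, where A₀ is the reading when the lamp comes on. If the plot is straight, its slope is the apparent first-order rate constant.
7. Compare the constants for ZnO and plain mats, using separately spun mats as replicates.

Describe the 15 wt% as the amount supplied in the shell solids, since much of the ZnO rinses away. With that noted on the sample sheet, go ahead with the ZnO in the shell.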